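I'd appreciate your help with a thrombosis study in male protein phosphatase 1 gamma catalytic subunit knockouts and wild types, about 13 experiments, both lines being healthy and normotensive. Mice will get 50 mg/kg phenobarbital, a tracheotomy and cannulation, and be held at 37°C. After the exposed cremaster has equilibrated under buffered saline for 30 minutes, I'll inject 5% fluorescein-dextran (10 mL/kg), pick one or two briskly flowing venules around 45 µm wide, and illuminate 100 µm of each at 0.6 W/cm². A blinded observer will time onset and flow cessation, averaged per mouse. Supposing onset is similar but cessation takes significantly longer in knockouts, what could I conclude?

Your comparison assumes that both genotypes receive the same photochemical injury, which depends on light, circulating dye and absorption by blood. Irradiance and illuminated length are fixed, and dosing by weight should give similar dye concentrations in two healthy lines. A substantially weaker injury in knockouts should also delay onset, so similar onset argues against that explanation.

Vessel size and flow might not cancel automatically, since a wider venule needs more thrombus to close and shear affects its growth. However, you are selecting similar diameters and brisk flow in normotensive animals under the same anesthesia and temperature. It would take a consistent genotype difference surviving that matching, and nothing here suggests one. Reporting diameters and, if available, wall shear rates would document this.

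Male knockouts also have defective spermatogenesis, which is worth considering when the preparation surrounds the testis. But that is principally a germ-cell defect, and you are observing well-perfused muscle venules, so it is unlikely to explain a selective delay in occlusion.

You could reasonably conclude that loss of PP1cγ slows occlusive thrombus formation after light/dye injury in cremaster venules, without detectably changing its initiation. That supports a role in thrombus growth or stability, although cessation time alone cannot separate slower accumulation from more frequent shedding. Because the knockout affects the whole animal, attributing the effect specifically to platelets would take platelet counts and function assays, ideally with marrow chimeras or a platelet-specific deletion.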